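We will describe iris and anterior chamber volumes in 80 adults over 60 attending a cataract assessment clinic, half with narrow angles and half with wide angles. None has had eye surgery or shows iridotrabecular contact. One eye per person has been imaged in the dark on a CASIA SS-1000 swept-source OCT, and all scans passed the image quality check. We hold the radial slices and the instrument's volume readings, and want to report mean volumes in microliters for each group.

Volumes will be calculated from manually corrected outlines. Even in sharp images, pigment hides the iris root and the pupil margin merges with the lens, so the software tends to read the iris about 3-3.5 µL (7-10%) low. It reads the chamber only about 1% high.

In both groups, a grader will edit every slice, first extending the root to the ciliary body junction. This edit has priority because it is needed on most slices and peripheral tissue contributes most per unit area. The grader will then carry the outline to the pupil margin and the outer border of the posterior pigment epithelium, move the angle recess to its true apex, and correct the anterior lens surface. A second grader will check the work.

For N evenly spaced full-width slices, we will compute V ≈ (π/N) Σ(A × r) over all 2N half-slices, where A is outlined area and r is its centroid's distance from the scan axis. Tracings will be reopened if the iris shrinks or the chamber shifts by more than a few percent. Our report will acknowledge that root placement remains uncertain.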